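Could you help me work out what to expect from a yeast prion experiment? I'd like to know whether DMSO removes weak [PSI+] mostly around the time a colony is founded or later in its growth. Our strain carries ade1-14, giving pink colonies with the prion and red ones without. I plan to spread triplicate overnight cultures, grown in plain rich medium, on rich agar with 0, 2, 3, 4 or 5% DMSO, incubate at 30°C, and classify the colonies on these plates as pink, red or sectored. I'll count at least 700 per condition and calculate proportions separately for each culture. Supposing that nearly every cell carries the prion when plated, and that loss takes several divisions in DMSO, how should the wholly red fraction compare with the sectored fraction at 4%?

Each colony records the history of one founder's descendants. A founder that lacks the prion, or loses it before passing it on, gives a wholly red colony. Loss after several divisions affects separate branches of the family, giving red sectors beside pink ones, with earlier losses generally making wider sectors. Your cells first meet DMSO on the plate, so most will already have formed a small prion-bearing clone before any loss occurs.

Could DMSO simply redden cells that still carry the prion? To reverse the comparison, it would have to make the pink portions indistinguishable from cured ones across many colonies. A modest change in shade would leave the sector boundaries visible, and nothing here suggests a stronger effect. Pink and red portions of a colony share the same agar, so they provide their own colour comparison.

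Compare each culture's proportions at 4% with its 0% plates, which give the background of pre-existing and spontaneous loss. With 700 colonies, counting uncertainty on a pooled proportion is at most roughly four percentage points, although the three cultures are your replicates.

With loss occurring gradually as the colonies grow, **sectored colonies should clearly outnumber wholly red ones at 4%**, and the wholly red fraction should stay near the untreated background. That pattern would place most loss during colony growth, after founding.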